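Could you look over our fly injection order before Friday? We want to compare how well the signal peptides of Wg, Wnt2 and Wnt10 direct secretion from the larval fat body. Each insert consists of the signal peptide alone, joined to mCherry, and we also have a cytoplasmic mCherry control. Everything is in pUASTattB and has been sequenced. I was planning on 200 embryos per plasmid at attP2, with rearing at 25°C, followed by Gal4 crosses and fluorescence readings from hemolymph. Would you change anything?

Your order can go in as written. What I look for in a Wnt order is whether the insert makes a working ligand. Several full-length, untagged Wnts in pUASTattB can kill injected animals with no driver present, most likely through background activity of the hsp70 promoter. For those I would request an insulated vector, although experience is mixed and some labs recover Wg lines without one.

You have included only the signal peptides. They route mCherry into the secretory pathway and have no Wnt signaling activity, so a trace of uninduced product gives you no reason to reclone.

1. Inject the planned 200 embryos for each plasmid at attP2, and rear them at 25°C.
2. Check the facility's routine survival counts against your cytoplasmic control.
3. Outcross the adults, select transformants by eye color, and confirm the insertions by PCR.
4. Cross every line to the same fat body driver.
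5. Measure fluorescence in both hemolymph and fat body from larvae of matched age. Use the cytoplasmic control to estimate how much signal comes from tissue damaged during collection.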